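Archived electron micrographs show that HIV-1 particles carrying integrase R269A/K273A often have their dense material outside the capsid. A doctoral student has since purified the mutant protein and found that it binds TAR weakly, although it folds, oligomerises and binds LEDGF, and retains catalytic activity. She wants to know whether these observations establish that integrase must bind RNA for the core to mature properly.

A phenotype reflects every interaction that a mutation disturbs. These C-terminal residues bind both RNA and INI1/SMARCB1, so the micrographs could reflect either loss. Folding, catalysis and LEDGF binding report on other features and cannot distinguish the two.

She must therefore measure both partners in parallel at subsaturating concentrations, calculating retained binding as (mutant − background)/(wild type − background). Implicating RNA requires a low RNA value with an INI1 value near one. With R269A/K273A, as with K264A/K266A, expect both to fall similarly. It follows that her images implicate only the shared surface.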